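Dear student,

Anything we attach to a molecule can change its interactions. In worms, a fluorescent tag slightly weakens the developmental protein LIN-28, although its abundance and the animals look normal. Deleting the gene's repressive sites then seems harmless, whereas untagged worms develop late.

Likewise, a dye added for a binding assay can make a soluble peptide insoluble, even when placed away from its binding motif. The reason is unknown, so these cases share only a pattern: a reassuring detail fails to guarantee an innocent label.

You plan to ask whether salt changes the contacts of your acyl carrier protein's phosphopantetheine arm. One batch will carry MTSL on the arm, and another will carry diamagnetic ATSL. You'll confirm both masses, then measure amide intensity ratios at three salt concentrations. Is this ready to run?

Not until you consider that two different attachments must behave alike, when small chemical changes can create new contacts. Your masses, like LIN-28's abundance, say nothing about behaviour. ATSL can hold this arm in two long-lived states, probably against the protein, doubling the most useful peaks. The evidence is from one protein, but using a single component would roughly double your ratio and make a close contact seem distant.

Please replace the ATSL batch with the MTSL samples themselves, reduced after measurement. Prepare one per salt concentration, collect its paramagnetic data, then give it fivefold excess ascorbate for two hours at 25 °C. Recheck the pH, let peak recovery finish, and confirm single peaks against a holo spectrum before calculating ratios.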